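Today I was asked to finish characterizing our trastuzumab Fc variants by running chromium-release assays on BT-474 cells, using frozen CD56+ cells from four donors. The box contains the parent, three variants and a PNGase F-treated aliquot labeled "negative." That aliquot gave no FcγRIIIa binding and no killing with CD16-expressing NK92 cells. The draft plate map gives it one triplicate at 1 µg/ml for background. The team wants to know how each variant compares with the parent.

Can that triplicate really define zero? Donor cells can respond to around a hundredfold less antibody than NK92 cells, so the earlier negatives don't settle it. I should expect a weakened antibody, shifted roughly 200-fold rightward and reaching perhaps 40% of the parent's lysis at exactly the dose on the map. Subtracting that would shrink every maximum and push low doses below zero.

I'll give it a full titration alongside the others, in tenfold steps from 0.0001 to 1,000 ng/ml for each donor. My baseline will be effectors plus targets without antibody. I'll calculate 100 × (sample − spontaneous)/(maximum − spontaneous), subtract baseline lysis, and fit four-parameter logistic curves. Then I can compare log EC50 differences and maximum lysis ratios within donors.

If the treated aliquot is still climbing at the top, I'll report its top-dose lysis and its shift at equal lysis. I also need a purity check, since about 0.5% undigested parent could produce such a curve. I'll call it negative only at doses where it matches baseline.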